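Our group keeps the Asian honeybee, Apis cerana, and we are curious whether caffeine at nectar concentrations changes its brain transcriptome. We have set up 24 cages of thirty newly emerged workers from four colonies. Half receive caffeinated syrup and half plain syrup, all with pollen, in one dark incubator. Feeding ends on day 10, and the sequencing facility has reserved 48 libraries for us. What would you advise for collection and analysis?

The natural first move is to sequence two bees per cage and trust their equal age to make them comparable. In Apis mellifera that is unreliable, because some workers become forager-like within eight days in dark cages while their cagemates remain nurse-like. The associated brain genes can outnumber those of a subtle treatment, such as gut colonization, about tenfold. I cannot say how often your species splits this way, so find out before filling those 48 slots.

1. Sample at random several times as many workers as you need. Get reference nurses with pollen in their guts and homecoming pollen foragers from your own cerana colonies, since hydrocarbons differ between species.
2. Take body and gut weights. As you dissect and freeze the brains, rate the hypopharyngeal glands under coded labels from 1 (withered) to 5 (fully developed).
3. Keep the gutted abdomens at −80°C without rinsing or crushing them. Give each ten minutes in hexane, evaporate to about 100 µL, and run gas chromatography–mass spectrometry with both diets equally represented in each run.
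4. Delete failed samples, non-hydrocarbons, compounds below 0.1% throughout, and compounds detected in under half the bees on each diet. Scale each peak to the summed hydrocarbon area.
5. Build a Ward tree from Euclidean distances and see where the references land, permitting intermediate groups. Trust the labels if a Bray–Curtis ordination separates them and the forager-like group averages lighter, with poorer glands. If no split appears, sample randomly as usual.
6. List states by cage and diet. Test the diet effect on state in all sampled cage bees with a binomial mixed model, nesting cage in colony.
7. Follow a rule written beforehand. If caffeine alters state, that is part of its action, so choose randomly and give adjusted and unadjusted estimates. Otherwise match states between diets, or keep only the majority state when the other is rare.
8. Model expression ~ diet + state + batch with the same random effects, and run a hypergeometric test for excess overlap between caffeine genes and state genes.

The advantage of adjusting rests on inference, and refitting without state will show how much it matters in your bees.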